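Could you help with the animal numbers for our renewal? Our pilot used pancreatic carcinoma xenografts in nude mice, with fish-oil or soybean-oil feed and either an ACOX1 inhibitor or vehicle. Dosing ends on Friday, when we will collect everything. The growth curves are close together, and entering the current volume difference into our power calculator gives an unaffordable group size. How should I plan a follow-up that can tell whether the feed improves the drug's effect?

A caliper reading comes from everything in the lump: living cancer, fluid, necrosis and stroma. With fish oil, ACOX1 inhibition may deplete the cancer while the other components preserve the outline. Your calculator could therefore be using far too small an effect.

Before Friday, declare viable cancer burden primary and size secondary. Weigh each tumor, bisect it, drain it uniformly and weigh it again. Stain at least three evenly spaced, complete sections for pan-keratin, vimentin and nuclei, with adjacent H&E. Score whole scans blind, torn ones included, and verify them manually in each arm.

Burden equals drained weight multiplied by the share of tissue area occupied by non-necrotic, keratin-positive cells with intact nuclei. Necrosis and stroma stay in the denominator, while skin, tears and cavities come out.

Power the follow-up for the diet-by-drug interaction, using the pilot's variance in log burden and the smallest interaction worth detecting. Support for this masking is still slim, so compare burden with volume in your own tumors before budgeting for fewer mice.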